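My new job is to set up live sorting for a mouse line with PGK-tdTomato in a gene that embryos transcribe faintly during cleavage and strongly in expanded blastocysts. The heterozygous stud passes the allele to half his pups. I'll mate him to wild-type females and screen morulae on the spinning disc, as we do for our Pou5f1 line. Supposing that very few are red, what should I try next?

Poor transmission would be everyone's first guess, but his pups rule that out.

I notice that I'm borrowing a screening time from a different insertion site. A cassette can be governed partly by where it lands, staying weak until the resident gene gets going. Whether enhancers or chromatin do this is untested. My resident gene gets going after the morula stage, so I'd suspect that the dark embryos include perfectly good carriers. Raising the laser power might only harm them, and rebuilding the line could waste months.

I should try waiting. PGK reporters become visible near the eight-cell stage at Pou5f1 but only in blastocysts at Sox2, tracking strong zygotic expression, so every new locus needs a fresh forecast. Mine is the expanded blastocyst, since faint earlier transcription doesn't count. With only two loci behind the rule, I'll test it by keeping embryos in individual drops beside noncarriers, imaging twice daily through day 4.5, and then genotyping them all. If I'm right, about half should turn red. I'll adopt the first stage at which carriers separate cleanly, even if some glimmer sooner.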